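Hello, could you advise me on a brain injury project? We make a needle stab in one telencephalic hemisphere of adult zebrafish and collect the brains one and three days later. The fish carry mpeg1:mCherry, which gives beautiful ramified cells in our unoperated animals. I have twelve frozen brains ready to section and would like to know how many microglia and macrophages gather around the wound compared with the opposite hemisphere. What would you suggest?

I would stain for L-plastin and count all positive cells with intact nuclei, ignoring mCherry when deciding what to include. In freshly lesioned retina, this reporter misses many apparent macrophages despite excellent coverage in controls, so your unoperated brains cannot validate it. That evidence is limited and may not carry over to brain. Test it in both hemispheres on both days by calculating 1 − (double-positive cells / L-plastin-positive cells). Before calling the total microglia plus macrophages, confirm on adjacent sections that Mpx-positive neutrophils are scarce and that H&E shows mainly vacuolated, debris-laden cells.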